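Seconds apart, microscope images of a blood-vessel cell's bottom membrane track the signalling protein Rho switching on after stimulation. Extra DLC1, a regulator, blocks this local response. Yet extracts of whole cells show undiminished Rho activation, because they include the active protein from everywhere else.

In general, a strong effect on one pool can disappear when it is measured together with unaffected pools.

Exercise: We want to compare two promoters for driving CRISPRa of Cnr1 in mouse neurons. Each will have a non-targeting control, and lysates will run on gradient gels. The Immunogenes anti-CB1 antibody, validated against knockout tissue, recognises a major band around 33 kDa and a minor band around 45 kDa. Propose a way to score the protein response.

Solution: One detector is reporting on two pools, and whichever is larger will govern a joint reading, responsive or not. Adding the bands is equivalent to making the whole-cell extract. The minor band could be the affected membrane, and the major band the Rho elsewhere. Both promoters might then appear nearly useless. No special microscope is needed here, since the gel already separates the pools, but the analogy cannot say which one responds.

That comes from observation. Activation can strengthen the 45 kDa band two- to fivefold and leave the 33 kDa band essentially as it was, regardless of knockout validation. Agreement between labs is incomplete, so look for this in a pilot. Find a linear exposure for each band with serially diluted lysate. Fix the 45 kDa band as the score before comparing promoters, normalise it to loading, and divide by the matching control mean. Present the 33 kDa ratio separately.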